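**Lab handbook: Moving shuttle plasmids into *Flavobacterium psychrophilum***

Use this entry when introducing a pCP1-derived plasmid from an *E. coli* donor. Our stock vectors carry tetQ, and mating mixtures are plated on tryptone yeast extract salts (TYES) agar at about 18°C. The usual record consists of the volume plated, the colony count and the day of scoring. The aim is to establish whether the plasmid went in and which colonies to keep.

1. Swap the tetQ coding sequence for aac(6′)-aph(2″), retaining the expression signals. Tetracycline-TYES can produce hundreds of false-positive recipient colonies by days 6–7, so such counts cannot demonstrate transfer.
2. Plate on 10 µg/mL gentamicin, which selects more cleanly.
3. Include a matched mating with the donor lacking its plasmid, since the evidence covers only one strain and medium. These plates should stay blank.
4. Inspect daily, expecting transconjugants on days 3–4. Similar counts from both matings make the selection uninformative.
5. Restreak and extract the plasmid, because direct PCR can detect leftover donor DNA.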